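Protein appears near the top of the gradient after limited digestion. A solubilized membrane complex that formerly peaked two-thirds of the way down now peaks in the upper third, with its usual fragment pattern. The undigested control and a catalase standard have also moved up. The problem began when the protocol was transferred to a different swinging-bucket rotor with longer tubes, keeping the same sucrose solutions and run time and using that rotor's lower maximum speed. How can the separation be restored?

Run it longer, probably at least twice as long. Catalase and the undigested complex moved up too, so everything is simply sedimenting less far along the tube, as expected with a longer path and a lower speed.

For a starting time, multiply the old time by the new rotor's k factor divided by the old rotor's. The manuals list k at maximum speed, so if the old run was slower than that, first multiply its k by the square of maximum rpm over actual rpm. For example, going from a k of 50 to 125 turns a 6 hour run into 15 hours. Matching only the maximum g will not account for the longer path.

Check the estimate before committing a digest:

- Spin catalase and undigested complex for the calculated time, with the original sucrose range, detergent and temperature.
- Collect the same number of fractions as before and compare positions as a proportion of gradient length. Catalase is quickly located by adding a few microliters of each fraction to 3% hydrogen peroxide and watching for bubbles.
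- If the peaks fall short, extend the time roughly in proportion. A peak halfway down needs about a third more time to reach two-thirds.

If the position comes back but the peaks are broad, keep the load to about 2 to 3% of the gradient volume. Also check how the gradients are formed, since longer tubes need more diffusion time or their own gradient maker program. Fill them to the specified level to prevent collapse.

Should the run become too long for the nicked complex to survive, use lighter sucrose, such as 5 to 20% if you now use 10 to 40%, and recalibrate with catalase. Otherwise, go back to the original rotor or borrow one with short tubes and a similar k factor.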